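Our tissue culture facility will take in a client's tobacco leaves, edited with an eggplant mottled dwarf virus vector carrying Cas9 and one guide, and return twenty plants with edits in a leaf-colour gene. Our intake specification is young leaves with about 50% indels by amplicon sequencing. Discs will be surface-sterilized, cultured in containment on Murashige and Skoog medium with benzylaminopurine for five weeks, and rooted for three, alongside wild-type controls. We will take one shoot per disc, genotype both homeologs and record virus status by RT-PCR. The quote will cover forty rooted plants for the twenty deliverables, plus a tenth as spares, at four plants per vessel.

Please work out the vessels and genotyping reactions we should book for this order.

The arithmetic is straightforward. Forty plants plus four spares need eleven rooting vessels, 88 homeolog reactions and 44 RT-PCRs. My concern is the assumption underneath it, that 50% indels in a leaf will yield edits in about half its shoots.

That reading could come from a leaf in which most cells carry some edited alleles, or from one in which half the cells are infected and fully edited while the rest are untouched. Bulk amplicon sequencing cannot separate these. In the first case, your allowance is generous. In the second, yield depends on which cells regenerate, and cells supporting a replicating rhabdovirus may compete poorly with healthy neighbours. Discs could then produce plenty of vigorous shoots that are mostly virus-free and unedited. I cannot say how strong that bias would be, but wild-type controls would not reveal it, and final genotyping would do so only after eight weeks.

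Other worries seem smaller. Taking one shoot per disc avoids counting sibling clones, and assaying both homeologs prevents a partial edit from passing as a complete one. Pale knockouts may grow slowly, although sucrose in the medium should sustain them. Continued editing in infected shoots could produce chimeras, but your virus records will flag the plants at risk. None of these threatens the count as much as a shortage of edited shoots, since even a true 50% yield leaves roughly a one-in-four chance that 44 plants will supply fewer than twenty.

I would hold the fixed quote and first culture 24 discs from qualifying leaves, testing one shoot from each at week five. With four wild-type discs, book seven vessels at four discs each, 56 genotyping reactions and 28 RT-PCRs, plus assay blanks. Keep any edited shoots as deliverables, then size the remaining order from the lower confidence limit of the observed yield.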